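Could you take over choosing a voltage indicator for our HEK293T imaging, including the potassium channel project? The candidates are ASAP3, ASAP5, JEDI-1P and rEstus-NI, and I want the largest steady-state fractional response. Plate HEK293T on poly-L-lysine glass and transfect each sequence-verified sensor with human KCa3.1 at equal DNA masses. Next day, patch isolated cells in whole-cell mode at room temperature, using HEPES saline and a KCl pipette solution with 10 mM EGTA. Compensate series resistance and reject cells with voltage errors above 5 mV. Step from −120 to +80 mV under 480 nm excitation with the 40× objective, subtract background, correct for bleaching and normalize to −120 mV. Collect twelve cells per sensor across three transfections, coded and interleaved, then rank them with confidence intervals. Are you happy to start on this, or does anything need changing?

The coexpressed channel is what catches my attention, because a large potassium current across the series resistance would make the true voltage differ from the command, perhaps unequally between sensors. But KCa3.1 is opened by calcium rather than voltage, and 10 mM EGTA with no added calcium should keep it largely shut after dialysis. Compensation and the 5 mV limit cover the remaining current. A silent channel is useful here, since the pipette sets the voltage and I am measuring the sensor.

Next I ask whether normalizing to −120 mV treats the candidates equally. It would distort a comparison between sensors that brighten and sensors that dim, because dimming cannot exceed 100%, whereas brightening from a dark baseline can. As I understand these four, all dim on depolarization, so each is referenced near its bright end. Their midpoints differ, but the 200 mV span should cover most of each response, and the curves will also show performance over any narrower range the channel project needs.

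Sensor trapped inside the cell adds unresponsive fluorescence that ordinary background subtraction will not remove, and equal DNA masses do not guarantee equal surface expression. That would matter for a claim about intrinsic molecular sensitivity. For choosing a tool, however, trafficking in HEK293T alongside KCa3.1 is part of the performance I want to capture. The same reasoning applies to small spectral differences at 480 nm, which suits all four green sensors.

Bleaching rates will differ, but you correct for them. Room temperature slows the sensors, which would affect a ranking by speed much more than one by plateau response. Patching isolated cells also avoids electrical coupling to neighbours, and the buffered pipette solution limits differences in internal pH.

I am happy to start on this as planned. I am fairly confident that the risk of a misleading ranking is low for steady-state fractional response under these conditions, and none of these concerns justifies a change.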